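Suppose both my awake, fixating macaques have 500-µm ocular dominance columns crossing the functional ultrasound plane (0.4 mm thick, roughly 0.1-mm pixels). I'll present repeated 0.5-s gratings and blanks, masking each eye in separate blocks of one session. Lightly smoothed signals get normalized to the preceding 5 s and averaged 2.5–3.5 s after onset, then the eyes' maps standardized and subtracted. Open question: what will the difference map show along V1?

The signal starts as eye-specific activity, most sharply segregated in layer 4C, and becomes a blood-volume change. Some spreads into vessels serving both eyes' columns, and the slowest capillary flow is lost in clutter filtering. Could the remainder be blurred away? Contrast would collapse if blur approached the 1-mm period of a left-right pair, but your in-plane resolution and light smoothing are much finer. The 0.4-mm slab mainly mixes columns that cross it obliquely. Your brief stimulus and window near the response peak also limit later vascular spread.

Separate blocks could add differences in arousal, coupling or position. However, baseline normalization removes static vessel brightness, standardization removes overall gain and offset, and subtraction discards most of the shared response. Residual motion or vessel fluctuations could leave streaks, but mimicking columns would require roughly millimetre periodicity, confined to V1, in both animals. That is unlikely, and subtracting the two blocks' blank maps would expose it.

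I expect alternating left- and right-eye bands about 500 µm wide, repeating roughly every millimetre and running perpendicular to the cortical surface. They should be clearest in the middle layers, weaker above and below, broader or fainter where cut obliquely, and absent as a regular pattern in V2.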